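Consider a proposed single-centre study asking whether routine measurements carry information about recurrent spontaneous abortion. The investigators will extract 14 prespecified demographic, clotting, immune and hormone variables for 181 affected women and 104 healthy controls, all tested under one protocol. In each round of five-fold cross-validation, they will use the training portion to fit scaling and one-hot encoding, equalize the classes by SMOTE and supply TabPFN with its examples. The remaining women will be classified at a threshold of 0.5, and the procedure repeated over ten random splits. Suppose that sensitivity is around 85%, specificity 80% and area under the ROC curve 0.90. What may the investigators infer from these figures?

The first consideration is whether the held-out women could have influenced their own classification. The variables are prespecified, and scaling, encoding, SMOTE and TabPFN's examples all come from the training portion, so there is no evident leakage. Balancing does make the training set differ from the test set, which shifts the predicted probabilities and the trade-off at 0.5. However, sensitivity and specificity are measured on real, unseen women, and a shift in probabilities cannot manufacture an area under the curve of 0.90.

The second is whether cases and controls differ in ways other than the condition. Separate laboratories or sampling procedures could create a convincing artificial signal, but one centre and one protocol largely remove that explanation. Age, treatment or the aftermath of pregnancy loss could still contribute, and healthy controls are generally easier to distinguish than other clinic patients. These possibilities limit causal and prospective claims, but nothing given suggests an artefact large enough to account for the separation.

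The third is precision, since the ten splits reuse the same 285 women and their agreement understates sampling uncertainty. Rough 95% margins are five percentage points for sensitivity, eight for specificity and 0.04 for the area under the curve. Even the lower limits are far above chance.

The investigators may therefore infer that these 14 routine measurements jointly carry substantial information distinguishing affected women from healthy controls at this centre. A randomly chosen affected woman would outscore a randomly chosen control about 90% of the time, and the stated threshold would identify about 85% of cases while flagging about 20% of controls. This is a sound, internally validated answer to their question. The scores are not population risks, and predicting future losses or performance elsewhere would require prospective or external validation.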